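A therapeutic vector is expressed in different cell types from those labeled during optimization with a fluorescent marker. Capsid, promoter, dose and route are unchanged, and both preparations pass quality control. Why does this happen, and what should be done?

Most likely, the cargo itself is changing where expression is detectable, so a marker-only vector can badly mispredict the pattern. The capsid and the state of the tissue largely determine which cells are entered, but the transgene affects what accumulates in them, which routine quality control does not test.

1. RNA or protein stability may differ between cell types. Fluorescent proteins persist almost anywhere, whereas a therapeutic product may be degraded, or secreted and taken up by neighbors. Map its RNA to identify the producing cells.
2. The coding sequence may contain regulatory elements, cryptic splice sites or CpG motifs that alter expression. Recoding can remove these.
3. The product may kill expressing cells, provoke their immune clearance or change their markers. With intravenous PHP.eB, a transcription factor may also alter the endothelium the vector must cross, though an effect on crossing is uncertain. Check an earlier time point, and reduce expression if cells are disappearing.
4. Detection may differ, since antibodies can miss weak expression or recognize endogenous protein. Use the same tag on both constructs and include untreated tissue.

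Compare both vectors side by side, using in situ hybridization against a shared untranslated region with cell markers, and measure vector DNA in sorted populations, including apparently negative ones. DNA without RNA suggests silencing or transcript instability, while RNA without protein suggests poor translation, degradation or secretion.

Then repeat the optimization with the therapeutic construct itself in the actual disease model, since injury can also shift which cells express it. If targeting remains wrong, change the promoter or add microRNA target sites to suppress expression in unwanted cells.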